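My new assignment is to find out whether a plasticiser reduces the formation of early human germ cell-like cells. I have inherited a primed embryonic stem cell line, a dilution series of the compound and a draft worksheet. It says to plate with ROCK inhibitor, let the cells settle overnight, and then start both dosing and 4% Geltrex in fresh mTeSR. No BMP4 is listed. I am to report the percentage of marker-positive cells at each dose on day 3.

These percentages come from an exchange between neighbouring cells. Under a matrix overlay, amnion-like cells appear first and induce germ cell fate nearby, probably through BMP and WNT. That outcome depends on the overlay arriving soon after plating. If I wait a day, even my vehicle wells will make epiblast-like or amniotic cysts without germ cell-like cells, and the compound will have nothing to reduce. Neither extra cells nor a gel bed would recover the signal.

I will rewrite the worksheet with plating as hour zero.

1. I coat the wells with 1% Geltrex for at least an hour at 37°C.
2. I plate single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632 and return them to 37°C.
3. At hour 2, I gently replace the medium with cold-mixed mTeSR containing 4% (v/v) Geltrex, 10 µM Y-27632, and compound or vehicle. This is the appointment I must keep, with the same delay for every dose.
4. At hour 24, I give fresh overlay and compound, leaving out Y-27632.
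5. I repeat that feed daily, always with Geltrex.

For a negative control, I will add 500 nM LDN193189 for the first two days. All other wells must stay free of added BMP, WNT and TGF-β/NODAL inhibitors. Spare vehicle wells should show ISL1 by hour 24, and SOX17-positive cells lacking ISL1 around hour 36.

On day 3, I will divide the cells positive for TFAP2C, SOX17 and NANOG together by all cells. SOX17 alone would include endoderm, and cyst shape is merely a hint. My baseline should be a few percent, so I need plenty of fields.

Two hours has not been shown to be ideal. Before dosing anything, I will try 2, 12 and 24 hours on this line and choose by marker counts. My conclusions will cover early specification only, since these cells have no demonstrated ability to make gametes.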